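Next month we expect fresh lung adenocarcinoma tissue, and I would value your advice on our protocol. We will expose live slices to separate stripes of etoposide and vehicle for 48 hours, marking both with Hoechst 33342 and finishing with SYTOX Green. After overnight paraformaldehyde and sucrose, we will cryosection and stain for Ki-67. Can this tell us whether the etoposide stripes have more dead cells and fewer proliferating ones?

The natural first move is to rehydrate the slides, stain for Ki-67 and scan every channel together. You would find Hoechst and SYTOX Green in all the nuclei. Both spread when the sections get wet, and your overnight fixation will not hold them in place.

You can answer both questions by imaging earlier. Put 16 µM Hoechst in the stripes from hour 46 to hour 48, followed by 0.5 µM SYTOX Green for an hour. Wash and photograph the labeled side of the uncut slice. Make your dead-cell comparison there, because it is unsettled whether dry sections give dependable counts.

After fixation and sucrose, cut a series of 14 µm sections perpendicular to the stripes. **Scan the Hoechst bands and tissue perimeter while the slides are dry and unmounted.** Then stain those sections, or adjacent ones, and align by perimeter without consulting Ki-67. That gives a usable map, though its exactness hasn't been established. Compare Ki-67 in equally sized regions at the centers of the dry etoposide and vehicle bands.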